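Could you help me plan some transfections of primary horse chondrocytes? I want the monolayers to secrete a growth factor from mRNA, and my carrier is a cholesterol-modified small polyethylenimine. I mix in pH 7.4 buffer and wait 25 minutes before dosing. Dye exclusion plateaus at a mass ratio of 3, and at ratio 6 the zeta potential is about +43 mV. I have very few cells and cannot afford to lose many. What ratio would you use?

The usual choice would be the least polymer that binds everything, perhaps 6 to leave a margin. Its flaw is that binding RNA and keeping particles apart are separate requirements. With a lipid-bearing carrier, ratio 6 could aggregate despite your charge reading and harm more cells than a much higher ratio. I would proceed as follows.

First, prepare ratios of 6, 12 and 24, which are two, four and eight times your plateau. Hold the RNA dose constant.

Second, size all three by light scattering at 25 minutes, and again after dilution into chondrocyte medium. This is the most valuable step, and it costs no cells. Be wary of anything around a micron or larger, even with a respectable polydispersity index. Such particles probably sediment onto the monolayer, boosting both expression and injury.

Third, remake any aggregated ratio in buffer near pH 5.4 to protonate more amines, using exactly the same amounts. Size it again, then measure viability for all preparations in small wells, including untreated, buffer-only and polymer-only controls. If the acidic version is smaller and gentler, aggregation is the likely culprit, though acidity may alter more than size.

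Fourth, image fluorescently labeled RNA at roughly 4, 8 and 24 hours. Coarse spots and an early uptake peak would support settling, whereas dispersed particles may keep accumulating throughout the day.

Finally, compare secreted growth factor among the preparations that are both dispersed and well tolerated. If ratio 6 clumps, try 12 before making acidic mixing your routine, because the lower pH can cost a substantial part of the activity.

This reasoning rests on limited work with a different carrier and cell type, so let your own measurements set the ratio. Your primary cells may also be sensitive to free polymer, which the polymer-only wells will help you recognize.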